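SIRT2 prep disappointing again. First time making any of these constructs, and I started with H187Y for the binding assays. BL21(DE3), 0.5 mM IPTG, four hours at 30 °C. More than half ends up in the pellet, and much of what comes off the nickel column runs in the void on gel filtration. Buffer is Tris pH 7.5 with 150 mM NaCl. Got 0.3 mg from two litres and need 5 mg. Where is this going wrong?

The pellet and void peak both point to misfolding during expression, most likely because induction is too warm and fast. H187Y may contribute, but you can't tell without wild type alongside.

- Slow the expression first. Grow to an OD600 of 0.6, cool to 16 to 18 °C, and induce overnight with 0.1 mM IPTG. Add 50 µM zinc chloride for the structural zinc site.
- Protect the protein during purification with 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP, since the zinc-binding cysteines can oxidise. Avoid EDTA, keep it cold and run gel filtration the same day.
- If the construct is full length, its flexible ends may be hurting you. Residues 56 to 356 are a well-established core, provided your binding partner doesn't need the termini.

Before another large prep, grow 50 ml cultures of wild type and H187Y under the old and new conditions and compare soluble fractions. If both improve, scale up to about four litres of TB and confirm a monomer peak. If only the mutant stays insoluble, try H187A, which avoids putting a bulky tyrosine in the active site. If both remain poor, add a cleavable SUMO or MBP tag.

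You may not need a mutant at all for acetylated substrates, because wild type binds them without turnover when NAD+ is omitted.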